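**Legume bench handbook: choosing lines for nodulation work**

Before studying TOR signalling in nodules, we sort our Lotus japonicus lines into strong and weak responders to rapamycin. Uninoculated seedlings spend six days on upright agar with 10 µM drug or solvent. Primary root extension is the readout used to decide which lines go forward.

Root length accumulates day by day, whether or not the drug is still working. Rapamycin can stop inhibiting Arabidopsis roots on agar within 48 hours, possibly by precipitating, so a strong responder could look weak by day six. This is sparsely documented and needs checking in Lotus.

1. Give each line fresh drug and control plates with equal solvent, because natural vigour varies.
2. Tick the tip positions on the plate at transfer and every 24 hours, noting any precipitate. The ticks let one final scan yield six separate increments.
3. Plot R = mean treated increment / mean control increment, matching line and day. Increments reveal recovery that accumulated length conceals.
4. Pick one scoring period for all lines. If R drifts back towards 1, use the early days when the drug was active. If inhibition persists, total extension will do.
5. Test the line-by-treatment interaction on log growth in that period, allowing for plate, since neighbouring seedlings share conditions.
6. Run the stable inhibitor AZD-8055 alongside. Recovery on rapamycin alone points to the compound and should not earn a line the label "resistant".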